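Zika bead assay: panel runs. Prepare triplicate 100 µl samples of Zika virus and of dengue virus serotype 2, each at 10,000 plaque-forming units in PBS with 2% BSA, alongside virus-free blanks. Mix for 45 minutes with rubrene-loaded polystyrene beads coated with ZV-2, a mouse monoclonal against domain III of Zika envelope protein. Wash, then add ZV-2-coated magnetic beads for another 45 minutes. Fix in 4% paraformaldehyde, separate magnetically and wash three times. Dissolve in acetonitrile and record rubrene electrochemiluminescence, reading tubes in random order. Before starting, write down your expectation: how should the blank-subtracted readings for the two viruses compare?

Let's imagine that the blanks are low and the triplicates agree, yet the comparison misleads us. Blanks tell us whether rubrene beads reach the magnet without virus, so we need something that happens only when a virus stock is added.

The obvious candidate is dengue bridging the two beads. Its envelope protein is related to Zika's, and each particle carries 180 copies, so even moderate binding could be strengthened by multiple contacts. But much of the familiar flavivirus cross-reactivity comes from the conserved fusion loop in domain II. Domain III differs considerably more, and ZV-2 is a Zika-specific antibody. To rival Zika, dengue would have to hold that antibody on both beads through repeated washing, which is unlikely. Fixation could stabilise chance contacts between beads, but it would do that in the blanks too.

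Working further back, we reach the stocks. Equal plaque-forming units don't mean equal particle numbers, and the dengue tube could contain many times more antigen and cell debris. That would matter if we were ranking two viruses that both bound well. Here, extra particles without the epitope still make no specific bridges, and the BSA and washes should keep nonspecific carryover small.

Could we instead lose Zika because the first antibody covers every site? The antibody is anchored to a bead much larger than the roughly 50 nm virion, so it engages mainly one face. The opposite face remains available to the magnetic bead, and the intervening wash removes free virus that might compete.

We should write down that Zika will give a clearly positive blank-subtracted signal, while dengue 2 will sit at or near zero, within or close to the scatter of the blanks. That would support discrimination against this dengue serotype at this dose.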